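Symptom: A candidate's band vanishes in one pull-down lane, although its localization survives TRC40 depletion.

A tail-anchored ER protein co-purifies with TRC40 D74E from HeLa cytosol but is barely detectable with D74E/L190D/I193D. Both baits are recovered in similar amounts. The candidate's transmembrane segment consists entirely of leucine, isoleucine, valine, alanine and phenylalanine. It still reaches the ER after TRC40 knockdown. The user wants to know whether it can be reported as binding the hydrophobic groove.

The usual response is to treat the aspartate mutant as a negative control and read the missing band as groove binding. Here that is correct.

The control can mislead when a transmembrane segment carries a central histidine. Such proteins may stay bound, possibly because the aspartates form a negative patch that accommodates them, and a lysine mutant is then needed before calling the binding groove-independent. This candidate's segment is wholly nonpolar, and its binding is lost. There is no retention to explain, so proceed with the standard checks.

1. Express empty vector, wild-type TRC40, D74E and D74E/L190D/I193D in parallel. Confirm that the candidate is present in each cell lysate.

2. Prepare cytosol by ultracentrifugation and immunoprecipitate without detergent or crosslinker.

3. Blot for the candidate and the bait within the linear range of detection. Include Stx5 or emerin as an ordinary client, and check that the empty-vector lane is clean.

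4. Divide candidate signal by bait signal in each lane. Divide the aspartate mutant's ratio by the D74E ratio. A value reproducibly well below one supports ordinary groove binding.

5. Stain the cells. A trapped client should become diffuse with D74E, and that pool should wash out after digitonin treatment if it is cytosolic. Expect the groove mutations to restore ER staining at least partly.

6. Assess pathway dependence separately by depleting TRC40 and WRB together and measuring the candidate's level. Trapping without a decrease suggests a backup route.

Normal localization after knockdown does not conflict with the pull-down. Sec61β also reaches the ER without this pathway, yet its trapping requires the groove. Report the candidate as a groove-dependent binder, bearing in mind that co-purification alone does not establish a targeting intermediate.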